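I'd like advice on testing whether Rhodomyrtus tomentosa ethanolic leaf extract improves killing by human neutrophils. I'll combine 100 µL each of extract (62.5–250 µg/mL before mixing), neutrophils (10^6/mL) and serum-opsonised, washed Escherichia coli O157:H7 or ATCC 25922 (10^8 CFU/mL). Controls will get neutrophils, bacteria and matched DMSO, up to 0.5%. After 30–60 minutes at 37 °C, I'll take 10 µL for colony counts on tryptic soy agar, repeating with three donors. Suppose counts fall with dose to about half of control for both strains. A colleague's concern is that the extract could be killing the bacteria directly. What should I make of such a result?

A colony count tells me how many viable units remain, whatever removed the rest, so I first ask what the extract would do without neutrophils. Threefold dilution leaves about 21–83 µg/mL. This extract and its rhodomyrtone are potent against Gram-positive bacteria, but the outer membrane and efflux pumps of E. coli make it largely insensitive at much higher concentrations. Direct killing of half the inoculum within an hour therefore seems unlikely. DMSO is low and matched, and washing removes free serum.

I also wonder whether the neutrophils could account for that much loss. There are 10^5 of them facing 10^7 bacteria, so halving the count means roughly 50 additional bacteria lost per cell. That is demanding for ingestion alone. However, the plate also registers extracellular killing, restrained growth and several live bacteria caught in one clump. I would therefore avoid translating the drop into bacteria killed inside each cell, and I would lyse the neutrophils and disperse the sample thoroughly before dilution.

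My likeliest reading is that the extract enhances neutrophil-dependent reduction of recoverable E. coli, and that direct antibacterial action is not the explanation. To answer your colleague, I would include opsonised bacteria with the top extract dose and no neutrophils, expecting counts to match their DMSO control. If that holds and the drop survives dispersal, I would report enhanced neutrophil antibacterial activity against both strains, leaving the mechanism open.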